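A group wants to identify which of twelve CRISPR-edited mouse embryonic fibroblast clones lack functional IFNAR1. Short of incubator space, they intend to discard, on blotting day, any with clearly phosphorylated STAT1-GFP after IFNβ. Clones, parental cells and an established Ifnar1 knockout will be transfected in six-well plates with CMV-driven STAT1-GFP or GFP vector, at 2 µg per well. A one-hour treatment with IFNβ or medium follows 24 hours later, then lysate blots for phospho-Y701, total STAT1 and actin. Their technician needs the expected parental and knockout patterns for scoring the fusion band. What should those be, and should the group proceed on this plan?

The fibroblast's first stimulus arrives a day before the IFNβ, when 2 µg of plasmid lands in its well. Cytosolic DNA can activate cGAS and STING, and a competent fibroblast responds by secreting its own type I interferon. What happens while it sits in that medium overnight?

A cell with working IFNAR1 phosphorylates STAT1, makes more endogenous STAT1, and induces the feedback inhibitors SOCS1 and USP18. By treatment time it may be partly refractory. The parental fusion band, near 120 kDa, could thus be phosphorylated in both lanes with little increase, or weak in both, instead of showing the textbook switch from absent to strong. A desensitised clone could pass as a knockout.

A true knockout also senses the DNA, but cannot respond to type I interferon. Must its fusion band be blank? Ideally it would be, yet transfection can also release cytokines such as IL-6, which activate STAT1 through other receptors. Meanwhile, the CMV promoter supplies abundant substrate for basal kinase activity. The knockout should show no IFNβ-dependent increase, but it risks showing a clear band in both lanes, though labs differ on whether such background persists without interferon signaling. Under the proposed rule, a wanted clone like that goes in the bin.

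Would the controls rescue the scoring? The established knockout might expose the background, but clones differ in DNA uptake, sensing and expression, so its intensity cannot set their threshold. GFP vector wells receive DNA too and have no fusion band. Medium lanes help, although an unchanged band could mean either receptor loss or prior stimulation.

Nothing about identifying these clones requires the fusion, since fibroblasts have their own STAT1 and the same antibodies detect it. The group should drop the transfection and treat untransfected cells with IFNβ or medium. The technician should score endogenous phospho-STAT1 near 91 and 84 kDa, expecting strong induction in parental cells and none in the knockout, and discard only clones showing clear induction on a blot where both controls behave that way.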